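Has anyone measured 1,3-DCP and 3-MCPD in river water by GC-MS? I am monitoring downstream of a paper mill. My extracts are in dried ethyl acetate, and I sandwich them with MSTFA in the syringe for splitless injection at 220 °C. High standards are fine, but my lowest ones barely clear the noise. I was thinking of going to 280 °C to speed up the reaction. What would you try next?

Best answer: Go the other way and try 100 °C. Extra heat only helps while the reagent is still there, and MSTFA boils at roughly 130 °C. At your setting it is probably being flushed out before the job is done. There is a lower limit too, since a very cold liner gives weak, erratic peaks.

People report mixed outcomes, so spend a day checking. Run one standard in quadruplicate at 70, 100, 130, 170 and 220 °C. Also cook equal volumes of that standard and MSTFA at 70 °C for 60 minutes without puncturing the cap. Your apparent yield is sandwich area divided by cooked area, after allowing for dilution and injection volume. Keep whichever setting gives the poorer compound its best repeatable signal. Use plain areas, as isotope ratios cancel the effect.

Even a good fixed temperature will likely leave you below half. With a programmable inlet, 60 °C rising at 2 °C/s to 250 °C and 120 seconds splitless can bring 3-MCPD to around half and 1,3-DCP well beyond that.

For accurate concentrations, add labeled analogues before extraction, inject calibrants identically, and check spiked river water at your reporting limit.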